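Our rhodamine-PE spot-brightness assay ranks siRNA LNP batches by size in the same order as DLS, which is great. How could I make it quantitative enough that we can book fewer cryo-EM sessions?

Calibrate it once against cryo-EM, using three or four batches of one composition that span your size range. Fit log median integrated spot intensity against log median diameter. Expect a slope near three, because LNPs are filled with lipid, so dye per particle follows volume. Start with the cube root within a batch too, since premixed rhodamine-PE is anionic and is probably drawn inside by the ionizable lipid during acidic mixing. That is less certain for siRNA particles than for mRNA ones, so check that you also reproduce the cryo-EM distribution widths. NTA is a reasonable cheaper reference for larger batches, whereas the DLS Z-average overweights big particles.

Keep the dye at about 0.1 to 0.2 mol% to limit self-quenching, fix the laser power and exposure, and apply flat-field and local background corrections. Focus on a neighbouring field to avoid bleaching, then collect a few thousand well-separated spots. Normalize each session to fluorescent beads, which are more stable than a reference LNP batch.

Your main bias will be missing small particles, since a 30 nm LNP is only about an eighth as bright as a 60 nm one. If doubling the exposure reveals more spots, you are still losing some.

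Finally, predict two new batches blind. If they land within about 10% of cryo-EM, reserve it for formulation changes, morphology questions and batches where brightness and DLS disagree.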